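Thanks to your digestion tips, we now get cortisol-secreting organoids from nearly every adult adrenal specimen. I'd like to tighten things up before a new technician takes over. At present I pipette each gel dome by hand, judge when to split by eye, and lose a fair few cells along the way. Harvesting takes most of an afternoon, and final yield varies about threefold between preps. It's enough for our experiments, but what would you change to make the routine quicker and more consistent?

I'd first try dropping the gel, leaving your successful digestion and medium alone. Adult cortical cells aggregate on their own in suspension, whereas in domes they tend to attach and get lost at passaging. Seed about 30,000 per well in low-attachment 24-well plates, bought or coated with 1.6% Pluronic F-127 in PBS for two hours and washed twice. Feed every three days, retaining the aggregates, and harvest by pipette. Microwell plates are an option for more uniform sizes.

Some of that threefold spread is donor biology, so record trimmed tissue weight and viable yield after digestion and harvest to see how much you can fix.

If you keep domes, make one cold master mix at your usual gel concentration and dispense 25 to 30 µl domes with a repeater pipette and chilled tips, remixing often. Put several domes in each well of a prewarmed six-well plate, then invert it for 15 to 20 minutes to set. Reserve one gel lot. Fix the density at whatever your best preps used, counting a fully dissociated aliquot if you seed fragments.

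Harvest in batches. Scrape the domes into cold recovery solution, using about ten times the gel volume, pool by donor, and rock at 4°C for 30 to 45 minutes. Spin at 300 g for five minutes in a cold swinging-bucket rotor and wash once. Rinse tips and tubes with 1% BSA, and leave a little liquid above the pellet. Check the top of the supernatant too, since lipid-rich cells can float. A glassy layer over the pellet means gel remains and needs another cold wash. If that keeps happening, dispase at about 1 U/ml for 20 to 30 minutes at 37°C is a good alternative, provided you wash it out well.

Either way, replace splitting by eye with a photograph on fixed days and a size threshold taken from your good cultures. A median diameter around 200 µm is a reasonable starting point. Set split ratios from cells recovered divided by cells seeded, and check ACTH-stimulated cortisol at a set passage. Plan to harvest by passage three, after which growth slows.

Your domes work and suspension may not beat them, so before the handover, compare yield and cortisol responses side by side on two or three specimens. Then have the technician process half a specimen alongside you, using only the written protocol, which will expose the steps you do without thinking.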